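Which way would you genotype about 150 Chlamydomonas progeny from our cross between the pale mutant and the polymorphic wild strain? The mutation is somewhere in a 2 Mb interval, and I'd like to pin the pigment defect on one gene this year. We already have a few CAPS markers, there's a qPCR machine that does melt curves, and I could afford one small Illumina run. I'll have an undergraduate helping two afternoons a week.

I'd spend the Illumina run on pooled progeny and use CAPS markers to confirm the result. With 150 progeny, recombination will probably leave you around 100 to 200 kb, so you need sequence to find the lesion itself.

1. Score colour twice under identical lighting, using single-colony isolates. Check for 1:1 segregation, and keep backups in dim light on acetate.
2. Pool equal amounts of cells or DNA from all unambiguously pale progeny. Sequence the pool to about 50-fold coverage with paired 150 bp reads, and the mutant and its progenitor to 20 to 30-fold. Request library preparation suited to high GC content.
3. Meanwhile, have the undergraduate type everyone with two flanking CAPS markers, then use internal markers only on the recombinants.
4. Find where wild-strain alleles disappear from the pool, and list variants there that the progenitor lacks. Inspect for insertions and deletions too, since SNP callers miss large ones.
5. Confirm the best candidate by complementation or an independent allele, checking the CLiP collection early.

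Melt genotyping is worthwhile if your machine supports high resolution melting and gels become the bottleneck, but it needs short amplicons and consistent DNA. If the mutant came from insertional mutagenesis, first check whether the resistance marker cosegregates, because recovering its flanking sequence could identify the gene directly.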